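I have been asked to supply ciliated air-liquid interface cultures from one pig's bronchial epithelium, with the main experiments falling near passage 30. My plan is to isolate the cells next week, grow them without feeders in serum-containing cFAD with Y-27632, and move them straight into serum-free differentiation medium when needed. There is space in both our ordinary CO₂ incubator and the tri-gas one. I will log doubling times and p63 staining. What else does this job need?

Normal growth and p63 do not show that cells can still differentiate. Expanded at ambient oxygen, cells like mine can look healthy for about 30 passages, then disintegrate within about two weeks at air-liquid interface. Nobody knows why, and neither low oxygen nor Y-27632 during differentiation rescues them, so I have to choose now. The ordinary incubator would do for passage 2. Since I need passage 30, I will expand at 2% O₂ from isolation, then differentiate at ambient oxygen, keeping 10 µM Y-27632 in both stages.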